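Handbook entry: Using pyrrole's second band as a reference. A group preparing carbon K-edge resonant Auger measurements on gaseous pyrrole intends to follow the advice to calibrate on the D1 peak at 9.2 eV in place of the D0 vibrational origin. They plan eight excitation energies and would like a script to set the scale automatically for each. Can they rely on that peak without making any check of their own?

No. D1 is the right peak to try first, but its position needs checking in your data. At this edge, with analyser resolution of about 40–120 meV, the D0 origin becomes unidentifiable while the D1 envelope changes much less. A smaller change can still move a maximum, and a script that pins it to 9.2 eV would hide the movement.

1. Decide what accuracy you need, because this determines how much movement you can accept.
2. Collect the valence bands at all eight energies and at one several eV below the resonance. Leave the slits and pass energy untouched, so that the direct spectrum is a fair comparison.
3. Plot everything together against binding energy, using calibrated photon energies. Disable automatic alignment, which would erase what you are looking for.
4. Inspect D0. If the origin disappears only on resonance, the band really has changed shape. If it is missing below resonance too, look to resolution or signal. Wherever it remains resolved and securely assigned, keep it, since weakening does not alter its binding energy. Do not substitute a vibrationally excited neighbour, which would make every kinetic energy too high.
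5. Follow the D1 peak through every trace. It must remain measurable and hold its position within your tolerance. This is the check that decides whether the script can be trusted.
6. If it passes, take its binding energy in the direct spectrum as BE_ref and its measured kinetic energy as KE_ref. Add Δ = (hν − BE_ref) − KE_ref to the kinetic energy axis, which places the peak where energy conservation requires.
7. Put any shift and the precision of BE_ref into the uncertainty, because both affect every calibrated energy.

Let the script use D1 once it passes step 5. If no band holds still, use a calibrant gas or off-resonance spectra recorded with identical analyser settings.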